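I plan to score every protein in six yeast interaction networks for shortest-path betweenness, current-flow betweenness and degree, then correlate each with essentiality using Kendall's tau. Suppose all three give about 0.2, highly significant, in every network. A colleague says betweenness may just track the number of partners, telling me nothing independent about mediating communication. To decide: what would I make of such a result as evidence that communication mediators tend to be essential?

Let's ask where betweenness comes from. It was developed for social networks, where ties carry messages and a go-between can have few contacts. Reading it as mediation assumes that something travels along the links and that the links are evenly observed. Our edges record binding, often within complexes, and well-studied essential proteins tend to have more recorded partners.

Now we take the colleague's point. A protein with more partners lies on more paths, so both betweenness measures usually correlate strongly with degree. If essentiality depended only on degree, or on membership of large essential complexes, we could easily get about 0.2 for all three. The confound is large enough to explain everything. Significance only excludes zero association, and six networks sharing proteins and biases can repeat the same confounding.

So we would conclude that central proteins are modestly more often essential, with no evidence yet that mediating communication contributes independently. Equal taus don't exclude a contribution either. To decide, we should test betweenness among proteins of matched degree, or use partial rank correlation checked against degree-preserving rewired networks. Most likely, little association will remain. Any that does should also survive adjustment for complex membership before we interpret it as mediation.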